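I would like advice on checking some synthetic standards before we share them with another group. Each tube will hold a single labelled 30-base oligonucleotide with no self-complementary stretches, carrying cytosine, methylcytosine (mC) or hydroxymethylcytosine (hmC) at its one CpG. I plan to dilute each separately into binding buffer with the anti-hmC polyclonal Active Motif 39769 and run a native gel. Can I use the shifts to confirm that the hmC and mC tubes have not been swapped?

Yes, your plan suits these samples. This antibody does give misleading negatives on short duplexes, where its binding depends on the cytosine across the CpG. It binds hmC facing mC or another hmC, but barely binds hmC facing unmodified C, and a clean mC control does not expose that gap. This is why double-stranded samples should be fully denatured before an antibody survey of hmC.

Each of your tubes, however, holds one strand with no complement and no way to fold into a duplex. There is no opposite cytosine to affect binding, so you need neither a strand separation step nor a panel of duplex controls.

Incubate equal amounts of the three oligonucleotides with the same antibody dilution, and run each beside a lane without antibody. Divide the shifted signal by the total signal in each lane. The unmodified strand gives you the background, and the mC strand should stay close to it. If the tube marked hmC gives the clear shift, keep the labels. If the tube marked mC gives it instead, hold the shipment and trace the swap.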